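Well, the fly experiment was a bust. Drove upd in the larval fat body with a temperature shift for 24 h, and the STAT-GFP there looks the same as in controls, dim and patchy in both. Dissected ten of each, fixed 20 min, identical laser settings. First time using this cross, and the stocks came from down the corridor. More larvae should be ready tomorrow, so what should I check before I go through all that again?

My first suspicion is that upd was never induced, so check the stocks and the shift before dissecting again.

1. Get the full genotypes from the donor lab today. Confirm that the cross brings together GAL4, UAS-upd, the reporter and GAL80ts, if used. Balanced parents mean only some larvae qualify, and plain CyO can't be scored in larvae. An X-linked transgene from the father reaches only daughters.
2. Measure the temperature in a dummy vial. GAL80ts needs 29 to 30°C, and 24 hours can be marginal for accumulating Upd and then GFP. Shift some younger larvae now, and sample at 24 and 48 hours.
3. Check that the reporter works. Standard 10XSTAT92E-GFP should be obvious in the wing disc hinge of third instars, even in controls. A blank hinge points to a missing reporter or a detection problem, so compare a live disc with a fixed one.
4. Ask whether they have larvae with this driver and a fluorescent UAS marker, or set up that cross today.

Tomorrow, look at three or four of each unfixed in PBS before committing to the batch. Match stages and shift the controls too. Include a larva without GFP, because dim, patchy fat body signal may just be autofluorescence.

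If it's still flat, run fat body qPCR for upd and Socs36E. No rise in upd implicates the cross or induction, while a rise in both implicates the reporter. If only upd rises, try UAS-hopTum-l to activate the pathway downstream.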